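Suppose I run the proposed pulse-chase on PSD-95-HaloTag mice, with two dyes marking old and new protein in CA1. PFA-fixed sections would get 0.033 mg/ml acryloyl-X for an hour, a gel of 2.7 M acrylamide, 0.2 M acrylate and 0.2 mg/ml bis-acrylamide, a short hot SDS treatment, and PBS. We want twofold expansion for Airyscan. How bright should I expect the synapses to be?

Doubling each dimension dilutes the dye eightfold while conserving its total. But that arithmetic assumes everything stays put through a step meant to pull the specimen apart. Molecules retained mainly by their neighbours can escape once those contacts are broken.

Both my dyes are held through PSD-95, and being covalently bound to the tag says nothing about whether that copy is bound to the gel. SDS could therefore leave me with less than the predicted signal, though I can't say how much less. I might blame dilution and underreport both protein pools.

I'd rather remove the uncertainty. This recipe lets unsoftened sections expand about twofold, so I'll go straight from trimming to three 1-hour washes in pure water, without SDS or protease. I needn't fear fourfold swelling with intact tissue in this gel, and PBS would give away resolution.

Other groups see deformation in water with another formulation, so one section goes first. I'll examine it for cracks, measure landmarks, and sum each background-subtracted channel over matched regions. I should find dimmer voxels but about the same totals.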